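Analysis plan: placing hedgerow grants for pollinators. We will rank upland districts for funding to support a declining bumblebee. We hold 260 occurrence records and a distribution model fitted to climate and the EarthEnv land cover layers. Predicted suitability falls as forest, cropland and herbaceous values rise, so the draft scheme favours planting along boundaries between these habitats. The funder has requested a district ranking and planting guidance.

Before ranking districts, we will test the basis for boundary planting. EarthEnv scores blend cover with agreement among source maps, so declines across contrasting classes may reflect poorly classified ground. We will map each pixel's highest class score, counting all land classes, modelled or not, and excluding open water. We will view this beside suitability and compare bee records with background points. If favoured sites score low relative to the background, the guidance will make no claim of edge preference, and the ranking will remain provisional until field visits or independent, finer imagery show what grows there.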